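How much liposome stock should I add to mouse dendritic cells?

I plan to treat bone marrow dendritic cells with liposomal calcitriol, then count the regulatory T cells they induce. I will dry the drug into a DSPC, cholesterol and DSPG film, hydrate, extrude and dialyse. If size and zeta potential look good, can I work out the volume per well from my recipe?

No, that would underdose your cells about fiftyfold. After extrusion and dialysis, DSPC and cholesterol liposomes keep only about 2% of the calcitriol in the film, whether they contain DSPG or DPTAP. Their size and charge still look fine. Substituting DOPC for DSPC raises retention to about 60% and barely changes either reading.

Assay every finished batch, for example by reversed-phase HPLC at 252 nm. The volume to add is target concentration × final well volume ÷ measured stock concentration. Make your film with DOPC and pipette according to that assay.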